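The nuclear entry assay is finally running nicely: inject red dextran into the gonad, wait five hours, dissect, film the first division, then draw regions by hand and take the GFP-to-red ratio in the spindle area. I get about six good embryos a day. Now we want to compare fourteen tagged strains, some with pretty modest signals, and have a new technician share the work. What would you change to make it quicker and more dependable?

I'd stop dividing by dextran. In C. elegans embryos it accumulates in the spindle area after nuclear envelope breakdown, so the ratio can erase your modest signals. Injection also costs the most time and will differ most between two people. Film uninjected embryos and measure GFP in the spindle area relative to cytoplasm in the same frame. That also removes dextran dose as a source of scatter.

You still need a baseline for passive entry. Run a soluble GFP strain alongside, and first reanalyze your existing movies without the red channel to see whether the conclusions hold. Keep dextran for timing envelope leakiness. For borderline strains, try red-labeled polyethylene glycol (PEG), since another dextran size is unlikely to help. Check that its own spindle-to-cytoplasm ratio settles near one, as the dye may matter. If every embryo needs a reference, cross in a germline-expressed soluble red protein, checked the same way and large enough to be excluded from nuclei if timing matters. Fourteen crosses will take several weeks, so for a single comparison, batch injecting 20 to 30 worms with PEG each morning may be quicker.

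For the modest signals, measure autofluorescence in N2 embryos and subtract it from each region. Choose settings on your dimmest strain, starting with 2 by 2 binning and one central plane every 10 seconds, and check that the brightest doesn't saturate. Wherever you use red, check a red-only sample for bleed-through.

Dissect several young adults at once, pick embryos at pronuclear migration, and film only from meeting to anaphase at a fixed temperature. Replace hand drawing with a Fiji macro that places a fixed circle and cytoplasmic regions from two clicks on the poles. Align traces to anaphase onset, or to furrowing in transmitted light, and have the macro save an overlay so mistakes are easy to spot.

Aim initially for ten embryos per strain, from several mothers over three days, with coded names and one common strain in every session. Have the technician start by matching your results on one bright and one dim strain. Then split the work so you both image every strain, or operator differences will look like biology.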